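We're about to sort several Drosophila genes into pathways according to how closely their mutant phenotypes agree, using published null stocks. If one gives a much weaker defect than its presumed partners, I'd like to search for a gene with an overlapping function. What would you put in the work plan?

Blot for the protein and test the allele over a deficiency first, unless it is already verified as null in your tissue and stage. Published status isn't enough. Despite negative staining, drpr^Δ5 gives adult head bands matching short Draper isoforms, and the frameshift drpr^CR1 retains short isoforms. Whether these soften phenotypes remains open.

Blot your own tissue beside wild type. Score the allele over the deficiency alongside homozygotes and wild type. Worsening suggests residual activity. In that case, try a coding-region deletion first, verify protein loss, and score it before starting your search.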